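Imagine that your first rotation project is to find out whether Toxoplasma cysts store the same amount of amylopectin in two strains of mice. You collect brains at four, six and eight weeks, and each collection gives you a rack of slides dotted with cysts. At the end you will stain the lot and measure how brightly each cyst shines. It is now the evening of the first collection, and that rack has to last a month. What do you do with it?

Some of you remember from histology that glycogen escapes into water, so you're thinking of alcohol. But think about cornstarch in a glass of cold water. It settles without dissolving, and amylopectin granules are insoluble in much the same way.

What's more, that precaution costs you signal. Fix and store your cysts in methanol at minus twenty, and they fluoresce more weakly after periodic acid–Schiff staining. You can still follow the rises and falls over time, so you may never notice a problem. Yet pixels slip below your thresholds, and you call a well-stocked cyst poorly stocked.

Here is what to write down. Use four percent paraformaldehyde in phosphate-buffered saline for thirty minutes. Then move the rack into the saline alone, at four degrees Celsius, until staining day. Do that at every collection, because mixing fixatives could manufacture a difference between your groups.

We don't know why methanol does this, and we have no firm number for it. Nor do we know how long refrigerated slides last, so divide one preparation and see whether a month's wait changes its brightness.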